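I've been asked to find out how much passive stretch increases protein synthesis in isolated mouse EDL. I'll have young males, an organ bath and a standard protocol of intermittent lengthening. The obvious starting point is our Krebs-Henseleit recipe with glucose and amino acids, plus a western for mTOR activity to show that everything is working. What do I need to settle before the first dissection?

I need a bath in which synthesis measurably responds, and the western can't tell me whether I have one. In Krebs-Henseleit, stretch increases p70S6K Thr389 phosphorylation while synthesis shows no detectable increase. It's tempting to think that our supplements cover me, but this happens even with 25 mM glucose and 1× MEM amino acids.

In high-glucose DMEM, synthesis rises along with the signal. Perhaps the buffer is missing an ingredient, or perhaps variability hides its response. That hasn't been worked out, and I don't need the answer to choose a medium.

I'll match the conditions where the response is established, which means intermittent 15% stretch with labeling from 60 to 90 minutes. The baths need to be at 37 °C with 95% O₂ and 5% CO₂, and I'll set a timer for half-hourly changes. Each mouse will supply its own resting control in the same medium. My answer will come from ³H-phenylalanine incorporated into protein, and any blots will come from muscles incubated the same way. I'm ordering high-glucose DMEM and the tracer today.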